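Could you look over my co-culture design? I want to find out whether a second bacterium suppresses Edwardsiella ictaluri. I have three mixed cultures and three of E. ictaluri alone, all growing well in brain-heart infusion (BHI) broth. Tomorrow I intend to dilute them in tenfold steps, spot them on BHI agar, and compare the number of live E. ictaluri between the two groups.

A plate count arises from single cells multiplying far from their neighbours, and good growth in broth does not guarantee that they can. On plain BHI agar, E. ictaluri may produce only patches. The suspected cause is peroxide, which crowds of cells remove together. A catalase-positive partner might also protect nearby cells, so your controls could be undercounted more than your mixtures, masking suppression.

Make every counting plate with 100 U/mL bovine liver catalase, which restores individual colonies. Add a fresh, filter-sterilized solution once the autoclaved agar has reached 45–50 °C, and keep the poured plates cold and dark.

Use one batch for both groups, and plate each species alone to confirm that you can distinguish them. Should you need selection, include catalase there too and judge recovery against nonselective catalase agar. Grow at 30 °C until counts are stable, rechecking at 48 hours. CFU/mL is mean colonies × dilution factor ÷ spot volume in mL.

The mechanism is untested and strains may differ, so try yours with and without the enzyme beforehand.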